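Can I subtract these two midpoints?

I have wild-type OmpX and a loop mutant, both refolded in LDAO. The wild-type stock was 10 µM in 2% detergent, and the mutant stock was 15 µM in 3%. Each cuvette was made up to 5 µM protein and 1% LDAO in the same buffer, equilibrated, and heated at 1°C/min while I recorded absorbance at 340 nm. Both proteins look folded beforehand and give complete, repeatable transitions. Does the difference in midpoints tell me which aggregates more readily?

Both cuvettes ended up at 5 µM protein and 1% LDAO, so yes. Trouble arises when scanned samples share only their detergent-to-protein ratio. The more concentrated one can then aggregate later, apparently because its extra detergent outweighs its extra protein. Your stocks differed in that way, but dilution removed the difference, and you used one heating rate. Fit each curve with the same sigmoid, subtract the midpoints, and estimate uncertainty from independent refoldings. The protein with the lower midpoint aggregates more readily under these conditions.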